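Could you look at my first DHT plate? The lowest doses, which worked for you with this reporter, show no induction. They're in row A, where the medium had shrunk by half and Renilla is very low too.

Evaporation in row A is the likeliest cause. Losing half the medium concentrates salts and stresses or kills cells, which fits the low Renilla. Exclude those wells, since they can't tell you whether the doses worked.

For the repeat:

1. Fill the outer wells with sterile PBS (200 µL for a 96-well plate) and use only the inner wells.
2. Top up the incubator's water tray and keep the plate away from the door and fan.
3. Scatter triplicate doses and vehicle controls so that dose isn't tied to position.
4. Check volumes and cells before lysis, and raw Renilla before taking ratios.

If Renilla recovers but the low doses stay flat, remake the DHT dilutions in ethanol, since dilute aqueous DHT can stick to plastic.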